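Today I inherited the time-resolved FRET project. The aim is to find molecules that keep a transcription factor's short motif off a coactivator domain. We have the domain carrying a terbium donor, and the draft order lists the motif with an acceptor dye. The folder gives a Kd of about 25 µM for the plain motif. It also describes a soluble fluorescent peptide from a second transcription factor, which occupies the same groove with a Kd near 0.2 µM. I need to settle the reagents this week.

The usual move is to label the motif we want to block, but at nanomolar reagent concentrations it would form almost no complex, and the dye might make it insoluble. FRET needs bound tracer just as polarization does. I will put the acceptor on the second factor's tighter peptide, then check its solubility and Kd. Our own motif stays unlabeled. Titrating it to about 500 µM, if it dissolves, should drive the signal toward background, validating the tracer and giving me a positive control. Hits will still need testing against our actual factor.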